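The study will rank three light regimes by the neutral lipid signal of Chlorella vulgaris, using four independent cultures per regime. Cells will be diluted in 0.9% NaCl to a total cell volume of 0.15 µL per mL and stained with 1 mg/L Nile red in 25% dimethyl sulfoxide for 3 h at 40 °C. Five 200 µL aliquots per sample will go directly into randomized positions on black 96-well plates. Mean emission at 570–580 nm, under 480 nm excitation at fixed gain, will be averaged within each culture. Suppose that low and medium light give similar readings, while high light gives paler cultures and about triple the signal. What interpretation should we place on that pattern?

Let's write the reading as lipid-bound dye plus background, and ask what else differs between cultures. Cell volume, solvent and gain are matched, but pigmentation clearly isn't.

Could we be counting background as lipid? Chlorophyll emits mainly near 680 nm, far from our 570–580 nm window, and the paler cultures have less of it. Nile red fluoresces weakly in aqueous solvent, and its membrane-bound emission is redder. These contributions won't cancel in a ratio, but a shared background pulls that ratio towards one. To create the tripling, non-lipid emission would have to rise by twice the entire low-light reading, which is implausible. Background could, however, hide a small difference between low and medium light.

Next, pigments absorb at 480 nm, so paler cells let more excitation reach the dye. We would need the greener samples to lose about two thirds of their signal relative to the pale ones. At 0.15 µL of cells per mL, absorbance through a well is roughly 0.1 or less. Shading within these small cells might add some tens of percent, so pigment loss could inflate the difference but is unlikely to produce it.

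Finally, could high-light cells simply admit more dye? Chlorella's wall does hinder staining, but three hours in 25% DMSO at 40 °C should largely overcome that, and stressed cells tend to have thicker walls, which would work against the increase.

We should read the pattern as more neutral lipid per unit cell volume under high light, with low and medium unresolved. Pigment loss alongside triacylglycerol storage fits light stress, possibly with earlier nitrogen depletion. We can report about threefold higher Nile red signal and trust the ranking. Converting that into a fold change in lipid mass would need blanks and chemical calibration, and ranking productivity would also need biomass yields.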